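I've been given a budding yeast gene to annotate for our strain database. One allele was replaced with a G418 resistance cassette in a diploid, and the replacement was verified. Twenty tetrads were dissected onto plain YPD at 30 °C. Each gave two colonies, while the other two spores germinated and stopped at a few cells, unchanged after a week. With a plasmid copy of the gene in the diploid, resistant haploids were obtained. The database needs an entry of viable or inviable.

The main job is to replica-plate the surviving colonies from the plasmid-free dissection onto G418. If they are all sensitive, the arrested spores are the ones that inherited the deletion.

Does it matter that mutants were obtained only with a spare copy? It would if they had been sought in a mixed culture followed by counterselection, as in mycobacterial allelic exchange. A viable null can go missing there, and I would need to swap the spare copy for an empty vector before judging. But these spores were placed individually on nonselective medium. Meiosis supplied two deletion spores per tetrad, with no siblings crowding them and no counterselection to survive. They germinated, and their failure to keep dividing was seen directly. The standard reading applies.

After scoring the marker, I'll confirm that the rescued resistant haploids carry the plasmid, which ties the arrest to this gene. Then I'll photograph the microcolonies and record the segregation counts. If those checks agree, I'll enter the null as inviable on YPD at 30 °C in this background.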